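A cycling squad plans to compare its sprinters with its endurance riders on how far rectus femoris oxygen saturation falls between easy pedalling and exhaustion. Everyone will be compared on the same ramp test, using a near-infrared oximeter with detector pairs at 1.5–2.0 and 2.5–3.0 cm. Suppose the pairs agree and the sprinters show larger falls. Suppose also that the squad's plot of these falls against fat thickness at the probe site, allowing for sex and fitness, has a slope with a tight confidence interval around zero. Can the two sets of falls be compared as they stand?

They can. The case that calls for more work is one in which falls shrink as the fat over the muscle thickens. That is the default expectation for the rectus femoris in exhaustive cycling, even among lean athletes, and it can make a difference in fat look like a difference in muscle. Matching or adjusting for thickness would then be the first thing to try. Agreement between detector pairs would offer no protection, since two readings can carry the same bias.

This squad, however, holds the evidence that addresses the question directly. Its plot uses these riders' own falls and the fat at the probe site, with sex and fitness taken into account. The deciding feature is the narrow confidence interval. A slope near zero with a wide interval would leave room for a substantial dependence, whereas this one shows that thickness matters little over the range these riders cover.

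Subtract each rider's saturation at exhaustion from the value during easy pedalling, and report the difference between the group means with its confidence interval. Go ahead without a thickness adjustment.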